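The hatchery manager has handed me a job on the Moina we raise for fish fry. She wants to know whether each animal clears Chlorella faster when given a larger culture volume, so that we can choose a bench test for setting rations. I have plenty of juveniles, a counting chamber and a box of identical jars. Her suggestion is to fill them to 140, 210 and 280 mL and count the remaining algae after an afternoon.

If I just add water to identical jars, I also raise depth relative to diameter. That tends to slow Moina and lower clearance, so I would blame volume for an effect of shape. Using wider jars at one depth would generally push clearance the other way. Neither aeration nor algae-only controls would remove the problem.

I will therefore fix r, water depth divided by internal diameter, at 0.5 and choose vessels using D = (4V/(πr))^(1/3). My three volumes need diameters of about 7.1, 8.1 and 8.9 cm, each filled half as deep as it is wide. This scaling is reasoned rather than proven, and absolute depth still changes, so I will repeat the series at r = 0.8 and test the interaction between volume and ratio.

Each geometry gets six grazed jars and six controls, with matching animal size, animals per litre, food and occasional mixing. Clearance is volume times ln(final control density/final grazed density), divided by animal number and hours. Before setting rations, I must also measure clearance in our much deeper tanks.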